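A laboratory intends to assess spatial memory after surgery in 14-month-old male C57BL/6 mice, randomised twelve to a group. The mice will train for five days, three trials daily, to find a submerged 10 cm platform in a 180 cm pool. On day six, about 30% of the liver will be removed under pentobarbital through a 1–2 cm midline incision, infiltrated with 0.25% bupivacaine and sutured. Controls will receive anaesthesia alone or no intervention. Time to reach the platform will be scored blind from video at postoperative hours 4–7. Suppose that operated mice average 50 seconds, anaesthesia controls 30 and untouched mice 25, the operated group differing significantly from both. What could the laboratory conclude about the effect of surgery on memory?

Let's follow one operated mouse through the day. It goes under pentobarbital, cools, has its abdominal wall cut and loses almost a third of its liver. It wakes perhaps an hour or two later and probably eats little. By hours four to seven, the bupivacaine is fading, and it never covered the visceral pain anyway. We then lower this middle-aged animal into a large pool, where every stroke and every effort to keep its head up pulls on fresh sutures. It is likely to paddle slowly, float or hug the wall, getting colder with each trial.

How much slowing would we need? Latency is path length divided by speed. At a rough 20 cm/s, a 30-second control swims six metres. An operated mouse taking exactly the same route at 12 cm/s needs 50 seconds. A 40% drop in average speed, including pauses, is entirely plausible this soon after laparotomy, so it could explain the whole gap with memory intact.

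We also have to ask whether the mouse is fully awake. Pentobarbital is cleared by the liver, so resection and cooling can prolong its action. Our anaesthesia controls have whole livers and no wound, so they match neither the drug exposure nor the physical handicap. Their 30 seconds tells us only that the drug alone does little in an intact animal.

We can conclude that surgery lengthens escape time at four to seven hours, but we cannot conclude that it impairs memory. Acute physical impairment, with some lingering sedation, is the likelier explanation. We should postpone testing for several days, until the wound has sealed and swim speed and visible-platform performance match controls, then measure path efficiency and target-quadrant preference in a probe trial. That also avoids immersing a fresh abdominal wound.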